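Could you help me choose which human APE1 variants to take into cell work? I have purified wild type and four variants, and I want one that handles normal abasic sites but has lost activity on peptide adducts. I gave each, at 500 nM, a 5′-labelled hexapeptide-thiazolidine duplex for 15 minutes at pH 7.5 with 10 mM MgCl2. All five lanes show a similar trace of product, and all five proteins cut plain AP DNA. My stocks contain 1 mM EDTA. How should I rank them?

Hold off ranking, because even wild type barely cuts such adducts in that buffer. Your trace could simply be cleaved AP contaminant. First get wild type working, then compare rates.

1. Prepare nucleotide incision buffer, which is 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Run it beside 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2. Add 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA to each. The drop in magnesium is the decisive change.

2. Deal with your EDTA. A tenfold dilution of those stocks could bind essentially all the magnesium, so exchange it out or compensate equally across proteins.

3. For each 10 µl, combine 60 fmol of labelled strand and 200 fmol of complement at 4°C for ten minutes. Use it immediately, since pairing speeds reversion.

4. Try each protein from 0.1 to about 600 nM at 30°C, stopping samples at 0, 5, 10, 20, 30 and 40 minutes. Wild type should plateau around 10–20 nM, with a half-life near a quarter of an hour. Those expectations rest on one peptide and sequence, so establish your own. Give sluggish variants longer.

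5. Resolve the samples on 20% urea gels. Plot the natural log of the adduct fraction remaining against time, and take k as the negative slope, fitting early and late phases separately.

6. Check adduct survival without enzyme and with enzyme in 10 mM EDTA without magnesium. Carry AP and undamaged duplexes alongside.

7. Move the label to the 3′ end. A downstream fragment running above the AP product shows that the peptide stayed attached, and distinguishes incision from exonuclease pausing.

Rank by background-corrected plateau rates, stating the buffer. Your best candidate keeps normal AP activity at low enzyme concentration but fails on the adduct in both buffers, where wild type succeeds in one. Whether that affects repair in cells remains a separate question.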